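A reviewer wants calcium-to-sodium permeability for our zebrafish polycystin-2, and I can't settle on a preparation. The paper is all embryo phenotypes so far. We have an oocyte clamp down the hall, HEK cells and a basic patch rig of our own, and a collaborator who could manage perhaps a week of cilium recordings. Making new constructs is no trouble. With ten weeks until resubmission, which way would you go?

I would use oocytes, trying wild type with a full week of expression, and book the cilium week now for around week seven. Human polycystin-2 can be silent through day five yet measurable on day seven. That may not carry over to zebrafish, so make gain-of-function backups in parallel. Wild type rarely gives usable plasma membrane current in HEK cells, so I would skip that rig.

Inject about 90 ng of wild-type RNA and record on day seven, alongside human wild type and same-age water controls. Old oocytes can develop leak, so check that co-injecting the equivalent of dominant-negative D643K at 1:1 suppresses the current.

For the backups, align your sequence with human PKD2 and make the equivalents of L677A/N681A and F604P. The double gate mutant is the better fallback because it conducts calcium. F604P is a useful check on expression, but calcium mainly blocks it. Inject about 30 ng of RNA and record on days three to five, alongside water controls and the human double mutant as a positive control.

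Measure reversal potentials in calcium-free 100 mM NaCl, then in an osmotically matched, sodium-free calcium solution, with NMDG as the nearly impermeant reference. Use an agar bridge, correct junction potentials, and calculate the ratio from the reversal shift using ion activities and the GHK treatment for divalents, stating your assumed internal concentrations. Aim for eight to ten oocytes from at least two frogs.

The main trap is the oocyte's calcium-activated chloride current, which can dominate the reversal potential. Inject about 50 nl of 20 to 50 mM neutralized BAPTA around an hour beforehand, replace bath chloride with methanesulfonate, and check that a TMEM16A inhibitor such as Ani9 causes no further shift.

Allow three weeks for constructs and RNA, three for recording, and the rest for cilia and writing. If only a mutant works, report the result explicitly as the mutant's permeability, since gate mutations can change selectivity. Meanwhile, have your collaborator express tagged wild-type zebrafish protein in ciliated cells lacking endogenous PKD2 and confirm its localization, so their week goes entirely on recording.

Cilia become the priority if wild type stays silent and the reviewer insists on it, or if all the zebrafish constructs are silent at week five while the human controls work. One week may yield only a few recordings, so ask the editor now whether a mutant measurement would be an acceptable fallback.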